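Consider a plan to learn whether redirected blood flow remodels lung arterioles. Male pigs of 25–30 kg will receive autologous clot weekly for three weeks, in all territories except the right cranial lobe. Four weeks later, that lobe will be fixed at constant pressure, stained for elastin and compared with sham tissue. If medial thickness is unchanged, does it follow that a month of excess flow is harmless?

The exposure in this experiment is indirect: one route is overloaded by closing the others. Such an exposure lasts only as long as the closures do, and examining the open route alone cannot reveal when it ended.

Since injected clot dissolves, blood can return to the embolized lobes and relieve the cranial one. Normal arterioles might then reflect a brief or weak stimulus, and a real effect of sustained flow would be missed.

To maintain the diversion, replace the clot with long silk, which needs no additive to form persistent proximal plugs. Tangling is the probable reason. Flush 15 cm strands of size 0 individually with saline, usually 15–30 per session, within preset limits for pressure and cardiac output. Treat the left lung in week one, the right beyond the cranial branch in week two, and the left in week three. After four more weeks, mean pulmonary pressure should approach 50 mmHg, so the spared lobe faces raised pressure as well as flow. Verify the plugs by angiography and necropsy, then measure its arterioles.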